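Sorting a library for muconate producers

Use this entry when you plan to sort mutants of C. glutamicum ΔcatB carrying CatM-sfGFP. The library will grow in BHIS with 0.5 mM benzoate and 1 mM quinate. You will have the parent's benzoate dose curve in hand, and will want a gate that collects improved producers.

A gate taken from that curve can pass ordinary cells as improved, because even 0.1 mM quinate heightens their benzoate response.

1. Grow parent replicates with neither compound, each alone and both, since separate controls miss the interaction.
2. Calculate (both − quinate)/(benzoate − neither) from their fluorescence. Any excess over 1 measures the boost.
3. Build the library in a qsuB deletion to remove the boost. If qsuB must stay, first try gating against the co-fed parent.
4. Choose among sorted clones by HPLC, because brightness need not mean more muconate.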